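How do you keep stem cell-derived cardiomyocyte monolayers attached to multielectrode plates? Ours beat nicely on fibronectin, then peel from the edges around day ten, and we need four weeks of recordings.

The sheet is probably pulling itself off as it strengthens, so I'd use a more durable coating and about 20% fewer cells. Coat with 50 µg/mL fibronectin for an hour at 37°C without letting it dry, and add Matrigel or Geltrex at about 1:100.

If it still peels, put 0.1% polyethyleneimine in borate buffer underneath. Apply it for an hour, rinse four times because the residue is toxic, and dry overnight before adding matrix. Compare both coatings on one plate to save a month, and seed spare wells.

Change half the medium every two days, warmed and delivered slowly down the wall, without vacuum aspiration. Keep the humidity reservoirs full. As a fallback, mature the cells elsewhere and replate batches a week before each recording, though you lose continuous tracking.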